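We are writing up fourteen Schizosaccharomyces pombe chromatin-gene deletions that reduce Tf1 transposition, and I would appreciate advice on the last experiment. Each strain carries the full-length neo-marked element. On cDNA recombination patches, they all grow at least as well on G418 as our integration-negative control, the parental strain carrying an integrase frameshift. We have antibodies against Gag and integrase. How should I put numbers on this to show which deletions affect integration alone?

Your control is a frameshift, so it removes the integrase protein along with its activity. That protein raises recombination without catalysis, and a deletion that blocks only integration would retain the benefit. Such a strain should reach roughly two-thirds of wild type, while the frameshift gives a little under half. Any deletion that just equals your control is about a third too low to be called integration-specific.

1. Make the proper reference, which matters more than anything else here. Introduce several separate active-site substitutions into integrase in your neo reporter. Keep those that eliminate integration and preserve protein levels.

2. Grow replicate liquid cultures of the parent carrying these alleles, intact Tf1 or the frameshift, together with all fourteen deletions. Determine recombinants per viable cell. Your patches could be hiding reductions of twofold to fourfold.

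3. Express every frequency as a fraction of wild type. Call each deletion's fraction R and the mean of the active-site alleles B. Measure B yourself, because the two-thirds figure comes from few alleles.

4. Choose a cutoff slightly below B according to your allele and replicate variation. If B were 0.67, then 0.60 would be a reasonable judgment.

5. Use R/B as a rough measure of the expected signal retained. Deletions with R below the cutoff may have defects in expression, reverse transcription, import or recombination, possibly alongside an integration defect.

6. Use both antibodies on all fourteen strains, and set aside those with half the normal Gag or integrase, or less. Adequate recombination does not guarantee adequate protein.

7. Transform the remaining deletions with the frameshift element. Their recombination should sink to that of your original control if the surplus depends on integrase.

8. Examine mature cDNA on a DNA blot, bearing in mind that it may be present without entering the nucleus.

In the paper, describe strains that clear every check as late-step candidates. A direct role in integration needs further evidence.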